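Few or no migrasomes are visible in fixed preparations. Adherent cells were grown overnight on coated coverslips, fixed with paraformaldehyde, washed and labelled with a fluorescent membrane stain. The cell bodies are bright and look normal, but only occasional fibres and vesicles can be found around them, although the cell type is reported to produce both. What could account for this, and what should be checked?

Most likely, the structures formed and were torn off during fixation and washing. Retraction fibres and migrasomes are delicately attached, so handling that leaves cell bodies intact can strip them. The quickest test is to image a parallel culture live in a glass-bottom dish, after ten minutes in about 1 µg/mL fluorescent wheat germ agglutinin (WGA), then revisit the same fields after fixing and washing.

If they are present live but disappear afterwards, make the processing gentler. Skip the PBS rinse, add an equal volume of warm 8% methanol-free paraformaldehyde slowly to the medium, and fix for 15 minutes. Exchange liquids by hand at the wall, always leaving the surface covered, and avoid detergents, alcohols and rocking. Adding 0.05 to 0.1% glutaraldehyde improves preservation at the cost of some autofluorescence. Imaging in PBS in the dish also avoids shear from mounting.

The second possibility is that they are present but too faint, as the fibres are far dimmer than the cell body. Check this first on the existing slides by focusing at the glass with a 60x or 63x oil objective and raising the exposure until the bodies saturate. WGA at 1 to 5 µg/mL is worth trying if a lipophilic dye gave patchy labelling.

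If live cultures also have few, the cells are not making many. Most need room to migrate and a matrix they can grip, so aim for 10 to 30% confluence in complete medium on glass freshly coated with 10 µg/mL fibronectin. Polylysine alone is often a poor substitute, but try poly-L-lysine at 5 µg/cm² alongside for human marrow stromal cells, which also form migrasomes by retracting their edges while stationary and can yield more on it. Compare 8, 16 and 24 hours, and confirm movement or edge retraction with a short time-lapse. Long but bare fibres suggest that more time is needed or that the cells are weak producers.

L929 or NRK cells processed alongside make a useful positive control. If they work and the test cells still do not, TSPAN4-GFP expression can boost formation, although counts will no longer reflect native levels.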